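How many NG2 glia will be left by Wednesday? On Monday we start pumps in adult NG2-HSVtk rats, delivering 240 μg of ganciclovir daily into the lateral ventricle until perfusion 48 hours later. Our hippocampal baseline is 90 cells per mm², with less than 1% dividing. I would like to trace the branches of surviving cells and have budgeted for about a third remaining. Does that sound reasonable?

**Best answer:** Your pump keeps running while survivors divide to replace dead neighbors. That response appears quick enough to make almost the entire population drug-sensitive, however quiet it was beforehand.

Budget for over 99% loss: 90 × 0.01 puts Wednesday's density below one cell per mm². For tracing, collect by Tuesday, when roughly 15% should remain, or around 14 per mm², with considerable scatter.

Not every lab gets the same depletion, so first check a few animals by counting cells stained for both NG2 and Olig2 on the infused side.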